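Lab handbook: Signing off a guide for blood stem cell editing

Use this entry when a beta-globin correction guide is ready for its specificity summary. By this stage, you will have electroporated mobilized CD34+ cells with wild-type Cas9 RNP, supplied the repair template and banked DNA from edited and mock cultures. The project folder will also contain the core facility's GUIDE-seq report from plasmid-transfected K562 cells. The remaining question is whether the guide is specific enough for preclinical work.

The core's report describes K562 cells expressing a plasmid, while our product is CD34+ cells given RNP. All its hits can be negative in our product even when other sites are edited.

1. Run COSMID with a limit of three mismatches over the 19 PAM-proximal positions, because homology can flag sites whose breaks escaped tagging.
2. Put every prediction and every GUIDE-seq hit on one panel. Never discard K562 negatives, because sites can rank differently in progenitors.
3. Deep-sequence the entire panel in CD34+ cells edited under treatment conditions. Sign-off rests on this step, since it measures the cells we would infuse.
4. Compare each locus with matched mock DNA and repeat marginal calls in new donors, ideally including patients, because noise can mimic rare indels.
5. Retest positives with high-fidelity Cas9. Measure on-target indels, template integration and viability too, since the replacement must still work.
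6. Record how candidates were found, how many each nuclease was tested at, and the detection limit, because the claim extends no further. Unlisted loci, large deletions and rearrangements remain unassessed.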